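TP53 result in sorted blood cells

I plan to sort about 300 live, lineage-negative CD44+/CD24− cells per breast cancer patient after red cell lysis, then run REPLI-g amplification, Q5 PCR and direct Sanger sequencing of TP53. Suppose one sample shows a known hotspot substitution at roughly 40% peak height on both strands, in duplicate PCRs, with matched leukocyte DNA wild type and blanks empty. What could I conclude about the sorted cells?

You could conclude that a substantial share of the sorted cells carry a somatic TP53 mutation, as expected if they include circulating tumour cells. A 40% peak corresponds to roughly 80% of cells if they are diploid and heterozygous, or fewer if the normal allele is lost. Treat that fraction as approximate, because amplification and Sanger peaks can skew allele ratios.

Could REPLI-g have created the substitution? Duplicate PCRs from one amplified sample would share such an error, but the starting numbers make it very unlikely. Three hundred cells supply about 600 copies of TP53, so even a first-round mistake would begin at roughly 0.1% of strands, far below Sanger detection. The polymerase also proofreads, and its rare errors are scattered, with little chance of dominating a known hotspot.

Both strands and duplicate PCRs support the base call, empty blanks argue against contamination, and wild-type leukocytes argue against a germline variant or a large blood cell clone. Finding the same mutation in the patient's tumour would tie the cells directly to that cancer.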